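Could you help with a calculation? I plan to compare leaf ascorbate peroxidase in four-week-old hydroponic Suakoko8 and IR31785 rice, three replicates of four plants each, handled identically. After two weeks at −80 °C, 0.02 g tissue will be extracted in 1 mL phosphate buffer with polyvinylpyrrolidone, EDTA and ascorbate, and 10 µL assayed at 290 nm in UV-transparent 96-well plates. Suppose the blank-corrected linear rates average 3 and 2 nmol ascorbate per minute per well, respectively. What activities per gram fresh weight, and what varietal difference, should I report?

I'll follow the enzyme from leaf to well, since the arithmetic only helps if it arrives active. Assuming the leaf is frozen promptly, the peroxidase spends two weeks at −80 °C with proteolysis and oxidation almost stopped. Could one variety's enzyme nevertheless decay faster? To create a 3:2 ratio from equal activities, IR31785 would have to lose a third of its activity while Suakoko8 lost none. That is implausible for nearly identical proteins stored together so briefly, provided the tissue never thaws during weighing.

The enzyme's vulnerable moment comes on thawing and extraction, because the chloroplast forms in particular inactivate within minutes when deprived of ascorbate. Here it emerges into buffer that already contains ascorbate, with polyvinylpyrrolidone binding phenolics and EDTA restraining metal-catalysed oxidation. Kept cold and assayed promptly, it should remain active. Once it meets peroxide in the well, the linear rates tell me it is neither dying appreciably nor running out of substrate during the reading.

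Now I can scale up. The 10 µL aliquot is one hundredth of the 1 mL extract, so it represents 0.0002 g of leaf. Dividing 3 and 2 nmol per minute by that mass gives 15,000 and 10,000 nmol per minute per gram. The rates are already amounts per well, so I need no further path-length correction.

I would report 15 µmol ascorbate oxidized per minute per gram fresh weight for Suakoko8 and 10 for IR31785, each with the spread among its three replicates. Suakoko8 is higher by 5 µmol per minute per gram, which is 1.5-fold or 50%, under these growth conditions.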